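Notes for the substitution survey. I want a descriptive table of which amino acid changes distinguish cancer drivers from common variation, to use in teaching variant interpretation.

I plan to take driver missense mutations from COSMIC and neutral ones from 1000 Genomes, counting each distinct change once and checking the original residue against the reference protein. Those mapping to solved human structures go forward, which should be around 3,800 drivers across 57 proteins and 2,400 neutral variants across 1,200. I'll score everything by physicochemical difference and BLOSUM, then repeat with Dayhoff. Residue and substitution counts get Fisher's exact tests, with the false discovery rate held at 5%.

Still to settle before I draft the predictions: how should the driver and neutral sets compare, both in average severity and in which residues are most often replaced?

Common variants have passed through purifying selection, which removes disruptive changes, whereas drivers are selected for altering function. Both mostly arise from single-base changes, so the genetic code limits them similarly and their severity distributions will overlap.

Background composition could distort the comparison, since 57 proteins need not resemble 1,200. However, those 57 still supply many thousands of residues, and both sets are restricted to structured regions. Most amino acid frequencies should differ by roughly a percentage point or less. That could affect marginal enrichments, but is unlikely to create twofold differences or reverse the severity ordering.

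Mutability also shapes the counts. CpG-containing codons make arginine a frequent target in both sets, so its abundance alone says little about oncogenicity. Counting each change once prevents recurrent hotspots from dominating.

Drivers should therefore be more radical on average, with larger physicochemical differences and lower BLOSUM scores, and Dayhoff should broadly agree. They should be relatively enriched for replacement of structurally constrained residues such as glycine, cysteine, tryptophan and tyrosine. Neutral variants should favour conservative exchanges such as valine with isoleucine, alanine with threonine, and arginine to glutamine or histidine. Arginine should rank high in both. The plan suits a descriptive teaching table.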